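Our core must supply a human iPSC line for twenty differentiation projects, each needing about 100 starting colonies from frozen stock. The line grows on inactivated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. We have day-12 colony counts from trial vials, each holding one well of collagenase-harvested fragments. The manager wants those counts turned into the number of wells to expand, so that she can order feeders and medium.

A colony appears when a frozen unit, either a fragment or a cell, survives, attaches and grows undifferentiated. If a harvested well supplies N units, each succeeding with probability p, a recovery well seeded with fraction f gives about C = f × N × p colonies. Yield per harvested well is therefore Y = C/f = N × p, and you need 2,000/Y wells, plus reserves.

Keeping fragments intact aims to protect p, but makes N small, because hundreds of cells found just one colony. Dissociation wins whenever N rises by a larger factor than p falls. On these feeders without added bFGF, fragments recover poorly and the balance favors single cells. Your existing counts could therefore inflate the order, so measure Y again.

1. Use cultures kept without added bFGF for several passages.
2. Rinse with PBS and add 1 ml of Accutase per six-well-plate well. Incubate at 37°C until colonies disperse readily, trying nine minutes first.
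3. Pipette gently to single cells, add 4 ml of medium, strain, count and spin at 200 × g for five minutes.
4. Freeze one well per vial by your standard DMSO procedure, alongside matched wells of fragments.
5. Thaw each onto fresh mesenchymal feeders, seeding three wells with one-twelfth of a vial apiece. Keep bFGF out throughout, since it lowers p here.
6. Around day 12, count undifferentiated, alkaline phosphatase-positive colonies. Multiply the mean by twelve to obtain Y.
7. Using the better yield, round 100/Y up to whole vials per project and multiply by twenty.

The evidence is too thin to budget on an assumed fold gain, and does not extend to other culture systems. Check pluripotency markers and karyotype before scaling up, because single-cell handling can select abnormal clones.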